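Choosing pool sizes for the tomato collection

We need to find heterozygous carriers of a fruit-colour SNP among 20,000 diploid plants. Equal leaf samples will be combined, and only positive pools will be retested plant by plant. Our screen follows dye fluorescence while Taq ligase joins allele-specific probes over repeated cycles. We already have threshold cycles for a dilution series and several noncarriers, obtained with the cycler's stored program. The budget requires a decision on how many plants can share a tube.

Most people would take the lowest standard on the existing line and size the pools to match. However, a straight line says little about noncarrier background, and that background depends on how long each fluorescence reading lasts. False ligation evidently can continue 5–10°C above predicted probe melting temperatures (Tms). An avoidable ten seconds could mean needing about three times as many pools.

1. Minimise the reading hold first, stopping where measurements are still reliable. This denies the ligase time to make false templates. Combine it with around 6 seconds of ligation at 54°C.
2. Use one shortened probe on each strand, with a Tm of 65–67°C against its neighbour's 69–70°C, because uniformly long probes impair detection. The product's Tm must be 10°C or more higher.
3. Amplify samples to plateau so that inputs match. Remove leftover primers and nucleotides with exonuclease I and phosphatase, inactivate by heating, and dilute 100- to 400-fold. Mix ligations cold to suppress untemplated joining.
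4. From a melt curve, select the top reading temperature that leaves product intact as a duplex. Try adjacent degrees, since precision can change sharply.
5. Test each candidate program with standards and about 25 noncarrier samples. The timing effect has little independent support, so budget from your own values. Fit Ct = a + b × log10(frequency), expressing frequency as a fraction.
6. Compute L = 10^((m − 3s − a)/b), where m and s are the noncarriers' mean Ct and standard deviation. L is the detection limit, and replacing 3 with 10 gives the quantification limit. Keep the program that minimises them.
7. Verify accuracy with genomic blends of known composition. Plotting recovered against actual log frequency should give approximately unit slope and zero intercept.
8. Set pool size N comfortably below 1/(2L), because one heterozygote contributes a frequency of 1/(2N), and samples right at the limit are missed about half the time. Confirm with single-carrier pools, and re-establish both limits whenever timing changes.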